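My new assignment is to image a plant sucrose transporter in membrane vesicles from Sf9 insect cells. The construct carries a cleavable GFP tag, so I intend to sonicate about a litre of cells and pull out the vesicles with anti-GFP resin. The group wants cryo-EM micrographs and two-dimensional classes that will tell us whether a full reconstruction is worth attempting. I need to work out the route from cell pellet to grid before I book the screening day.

The usual move would be to freeze the affinity eluate, but that risks weak images that I might wrongly blame on the transporter. Avian TRPM8 vesicles from sonicated HEK293 cells have poor signal-to-noise at that stage, and size exclusion greatly improves their contrast and distribution. The benefit is not established for other proteins or for insect cells, so I will plan on the column and check it here.

The mechanism is also unsettled. The column might remove background protein and fragments, or the extra handling might change vesicle size or concentration and improve the ice. I can proceed without choosing between these.

1. Keeping everything cold, I will clear and filter the sonicate and collect the Q-Sepharose flowthrough.
2. I will capture vesicles on anti-GFP resin, wash and elute with protease. The TRPM8 route includes 0.5 mM fluorinated fos-choline 8 during capture, which I will take as my starting condition.
3. I will concentrate the eluate to 0.5 ml in a 100 kDa regenerated-cellulose filter, then spin at 10,000g for 2 minutes at 4 °C.
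4. I will divide the supernatant equally and run one half over a Superose 6 Increase 10/300 in elution buffer. The vesicles should emerge in the void, around 8.5–9 ml, so that is what I will pool.
5. I will concentrate both halves to the same grid-ready volume in 0.5 ml, 100 kDa filters. A whole preparation normally ends at about 30 µl.
6. I will immediately freeze at least two grids of each under identical conditions, then compare contrast, distribution and two-dimensional classes at matched defocus.

That comparison tells me whether the column helps, without explaining why. If both halves are poor, I will work on expression, vesicle size, concentration and ice thickness. If the column-free sample is consistently good, I will keep just the spin and final concentration. Otherwise, the column stays in my protocol.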